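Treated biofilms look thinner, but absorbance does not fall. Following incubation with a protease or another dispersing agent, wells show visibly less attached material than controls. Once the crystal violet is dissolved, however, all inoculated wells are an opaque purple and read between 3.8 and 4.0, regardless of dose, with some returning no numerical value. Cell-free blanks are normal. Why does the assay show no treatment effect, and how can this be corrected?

The plate reader is saturated. At an absorbance of 4, only 0.01% of the light reaches the detector, so wells containing very different amounts of dye all read at the ceiling or return an overflow. The treatment may well be working, as the thinner films suggest, but these readings cannot measure it.

If you still have the plates and they haven't dried, dilute the extracts and read them again. Mix each well thoroughly, then transfer 20 µL into 180 µL of the same solvent in a fresh plate. Try the darkest controls first, going to 1:20 or 1:50 if necessary, and aim for readings of about 0.1 to 1.5. Dilute the blanks identically, subtract them, and multiply by the dilution factor. A twofold series of one dark extract will confirm the usable range, since each step should halve the corrected reading. The original values cannot be rescued by calculation.

For the next run, build that dilution into the protocol. Stain with 0.1% crystal violet for 10 to 15 minutes, rinse until the wash is clear, and dissolve in 30% acetic acid for about 15 minutes. Check that no purple film remains, because incomplete extraction underestimates the thickest biofilms. Keep plates covered, especially if you use ethanol, and read equal volumes at 570 to 595 nm. Diluting the extract is preferable to growing less biofilm, which could change its susceptibility to treatment.

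If readings are in the linear range and still show no difference, the treatment may be collapsing the film without removing much stainable material, or rinsing may be stripping loose biomass from the controls. Photograph wells before and after washing to check for losses, then compare thickness and coverage by microscopy.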